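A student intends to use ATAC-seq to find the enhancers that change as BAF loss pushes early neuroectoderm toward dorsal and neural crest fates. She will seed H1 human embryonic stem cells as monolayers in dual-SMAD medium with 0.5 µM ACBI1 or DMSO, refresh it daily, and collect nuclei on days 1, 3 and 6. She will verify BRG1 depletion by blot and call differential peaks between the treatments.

**1. Will her peaks describe the fate shift she is interested in?**

No. Accessibility may change, but ACBI1 begun at induction leaves crest and dorsal markers at control levels, so she would be profiling cultures that never make that shift. It requires depletion during an early window around the onset of induction, and rapid BRG1 loss on a blot does not show that the window was covered.

**2. How should she treat the cells?**

She should add 0.5 µM ACBI1 or DMSO to TeSR-E8 a full 24 hours before seeding, then continue it at seeding and with every feed. By day 6, something like a tenth of the treated cells should be NGFR-positive and negative for SOX2 and PAX6.

**3. Can she then attribute every differential peak to BAF acting after the neural cue?**

No. Pretreatment might already prime the cells, even with OCT4 and NANOG unchanged. She should collect day 0 nuclei and RNA from both groups, measure ZIC1, SOX21 and FEZF1, and report differences already present at induction separately from those that appear later.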